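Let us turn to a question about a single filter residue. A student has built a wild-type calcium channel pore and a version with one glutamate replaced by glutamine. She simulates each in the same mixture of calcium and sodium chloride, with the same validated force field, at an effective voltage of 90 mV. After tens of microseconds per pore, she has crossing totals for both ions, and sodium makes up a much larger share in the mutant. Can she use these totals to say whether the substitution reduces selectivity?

Go ahead and compare the two Ca²⁺/Na⁺ crossing ratios directly. You would hesitate if the pores had been driven at different voltages, or near 200 mV, where a simulated calcium channel can lose its selectivity without any mutation. Here both ran at 90 mV, matched and within the working range of about 100 mV or less, so she needs no extra series. She should divide calcium crossings by sodium crossings for each pore and attach counting intervals. If the difference exceeds that uncertainty, the substitution reduces selectivity in her model.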